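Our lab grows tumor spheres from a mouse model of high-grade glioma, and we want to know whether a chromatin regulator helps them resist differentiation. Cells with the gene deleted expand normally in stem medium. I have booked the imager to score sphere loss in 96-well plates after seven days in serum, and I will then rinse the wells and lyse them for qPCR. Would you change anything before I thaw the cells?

A day-seven result could label the regulator dispensable when it is needed. Both genotypes may flatten at first, with controls rebuilding spheres only after two to three weeks of cell death. The most important change is therefore to wait.

Use cells that have never seen serum. Resistant cells can be rarer than one in a hundred, so replace the small wells with T25 flasks, each holding one million dissociated cells in DMEM/F-12 with 10% FBS, without B27 or growth factors. Maintain stem-medium flasks alongside to check general fitness. A reasonable routine is to replace half the medium twice a week, put floating cells back, and avoid splitting.

At four to five weeks, count floating spheres in ten random fields per flask, in three independent experiments. Drop the rinse, and lyse floating and adherent fractions separately, since adherent controls may switch the gene off and look deleted.

This behavior is known mainly from two H3K27M lines, so pilot your mouse controls to set the counting day. If they produce no spheres within a few months, choose another readout.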